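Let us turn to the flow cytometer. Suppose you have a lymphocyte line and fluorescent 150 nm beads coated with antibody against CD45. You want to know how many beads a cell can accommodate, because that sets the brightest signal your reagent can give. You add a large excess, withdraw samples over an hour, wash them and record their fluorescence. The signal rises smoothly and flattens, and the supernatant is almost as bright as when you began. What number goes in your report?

Most of us would fit an exponential and report its asymptote. Yet that can be only about half of what the cells will hold. The bright supernatant tells you that beads remain, but it cannot tell you whether they bind. Beads may differ in antibody number and orientation, so a capable minority could be gone while 95% still float around. More time would then achieve little. You need to supply new beads.

First, set out five tubes, each with a million cells in 100 µL of cold PBS containing BSA. Add a fixed dose between 70,000 and 200,000 beads per cell, calculated from your own product's particle count.

Second, incubate for 30 minutes at 4°C, mixing gently every 10 minutes.

Third, and this is what matters most, spin at 300 × g for 10 minutes, throw away the supernatant, resuspend and add beads from the stock bottle. Stop the first tube after one incubation, the second after two, and so on.

Fourth, wash each sample twice by centrifugation and read it. Subtract autofluorescence and divide by the calibrated signal per bead, staying within the detector's linear range. Take antigen-negative cells through everything, because their background will grow as well.

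Finally, report capacity where another round brings no gain. Three rounds is a sensible expectation. Call your original result an apparent plateau and state its dose, unless fresh beads fail to raise it, in which case it stands.

Could geometry spare you the work? The close-packing ceiling is 0.91 × 4R²/r², for cell radius R and bead radius r, but it is uncertain severalfold, so agreement proves little.

The evidence here is narrow, and bead variability is an inference. Check your reagent with one incubation matched for total dose and time. You can also give fresh cells either used supernatant or unused beads at equal concentration. Weaker binding from the used beads would point to depletion.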